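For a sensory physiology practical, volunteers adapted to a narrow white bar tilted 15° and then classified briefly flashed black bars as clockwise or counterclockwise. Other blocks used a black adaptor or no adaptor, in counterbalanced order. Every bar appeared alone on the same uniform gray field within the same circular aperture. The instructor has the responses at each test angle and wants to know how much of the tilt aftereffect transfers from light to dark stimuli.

Suppose that a bar at orientation x evokes the internal estimate x − b plus logistic noise. Reporting clockwise whenever this estimate is positive gives P(clockwise) = 1/(1 + exp(−a(x − b))), where a reflects precision.

Without adaptation, b equals a standing bias, b0. Adaptation adds a shift D, so D = adapted b − b0.

D can depend on background similarity as well as on the foregrounds. When an adaptor is embedded in lines or noise and the test is bare, a small D is ambiguous, and the test needs the adaptor's texture. Here every bar appeared on one gray field in one aperture. The backgrounds already match, so the ordinary calculation applies.

Fit each volunteer's three curves and subtract the unadapted b from each adapted b, giving D(white) and D(black). Report both with confidence intervals, together with their paired difference. Provided D(black) is well away from zero, D(white)/D(black) expresses the fraction transferred. Numerator and denominator share the same surroundings, so no additional test displays are needed.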